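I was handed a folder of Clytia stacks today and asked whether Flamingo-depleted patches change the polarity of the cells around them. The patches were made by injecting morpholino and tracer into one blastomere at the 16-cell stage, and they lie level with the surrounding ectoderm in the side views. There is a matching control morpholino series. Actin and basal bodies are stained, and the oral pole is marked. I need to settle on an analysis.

I should go ahead with the ordinary comparison against controls. My worry with transplanted patches would be incomplete integration, since a protruding rosette can act as an aboral pole without any knockdown. These patches arose by injection and lie flat, so that cause is absent.

I will measure angles from apical centroid to basal body, count offsets below 1 µm as unpolarised, and compare oral, lateral and aboral circular means and spreads, using embryos as replicates. I will also note distance from the oral Wnt3 source, which can mask reversal. Aboral reversal specific to the morpholino would implicate Flamingo.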